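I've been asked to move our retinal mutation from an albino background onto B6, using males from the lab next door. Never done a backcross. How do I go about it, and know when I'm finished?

Cross your mutants to B6, then breed mutation-carrying offspring to pure B6 in each generation. The conventional finish is N10, counting the first cross as N1, which gives about 99.9% B6 away from the mutation and takes two to two and a half years.

First ask exactly what the neighbors' males are. You want pure C57BL/6J, without engineered alleles, from recently refreshed stock. C57BL/6N carries the retinal mutation rd8, so if there is any doubt, genotype them or buy males.

Start with mutant females and keep two or three breeding cages per generation. Genotype every litter, since recessive carriers look normal. Use a carrier male with B6 females at least once after N1, which brings in B6 mitochondria along with the B6 Y chromosome. An X-linked mutation needs carrier females again afterward. Keep each generation until the next has produced carriers.

If time matters, SNP-type 10 to 20 carrier males per generation from N2 and breed the best, which gets you there around N5.

Finish by confirming the background with a SNP panel and intercrossing carriers for homozygotes and littermate controls. Select against the hidden albino allele by genotyping, especially if your gene is near Tyr on chromosome 7, and against rd1 if the original strain carries it. Then remeasure the time course, because pigment and the B6 Rpe65 variant often slow degeneration.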